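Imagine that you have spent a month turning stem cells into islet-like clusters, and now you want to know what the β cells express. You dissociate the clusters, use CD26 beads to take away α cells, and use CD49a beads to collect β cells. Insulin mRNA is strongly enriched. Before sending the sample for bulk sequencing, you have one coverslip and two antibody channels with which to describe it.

One channel goes to insulin or C-peptide. Many of you would give the other to glucagon or SLC18A1, but I want you to choose somatostatin. We like to picture δ cells dripping out of the column, yet they can stay with the β cells and supply something like every sixth cell you collect. Those other antibodies leave them anonymous, and you end up crediting their RNA to β cells.

Spread the cells thinly so that you can tell neighbors apart, add DAPI, and count a few hundred. Keep four columns: insulin alone, somatostatin alone, both and neither. Divide each by the number of nuclei. Column one estimates β purity, and column two is δ carryover. Then follow INS, GCG and SST through all three fractions by qPCR, asking whether SST peaks where the β cells went.

The mechanism is unconfirmed, and laboratories get different answers, so check your own cultures. If column two is sizable, say so, and compare it between conditions before believing an expression difference.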